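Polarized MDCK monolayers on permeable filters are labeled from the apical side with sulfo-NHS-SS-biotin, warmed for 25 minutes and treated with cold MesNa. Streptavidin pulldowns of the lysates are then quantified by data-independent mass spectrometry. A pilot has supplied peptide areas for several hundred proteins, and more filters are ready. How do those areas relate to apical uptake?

Each area has two sources. Of a protein's labeled copies, a fraction f enters the cell. The other 1 − f stays outside, where a fraction r escapes reduction. Beads collect both, so signal is proportional to f + r(1 − f), and the surface share is:

r(1 − f) / [f + r(1 − f)]

Supposing r = 0.01 and f = 0.04, a fifth of apparent uptake is false.

Without warming, f is essentially zero, so never-warmed, stripped filters give r, relative to unstripped ones. Warmed, stripped filters give a relative signal S, whence f = (S − r)/(1 − r). Both quantities vary between labs and need measuring.

If the share matters, shrink r while membranes still shelter the internal pool. After stripping and quenching, apply 25–50 µg/mL free streptavidin for 30 minutes on ice. Wash about five times, since leftovers would mask internal biotin at lysis. Finally, subtract an identically processed, never-warmed control from each peptide's area.

Support for masking is thin and may not transfer to filters. Confirm that control staining falls to unlabeled levels while intracellular staining survives.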